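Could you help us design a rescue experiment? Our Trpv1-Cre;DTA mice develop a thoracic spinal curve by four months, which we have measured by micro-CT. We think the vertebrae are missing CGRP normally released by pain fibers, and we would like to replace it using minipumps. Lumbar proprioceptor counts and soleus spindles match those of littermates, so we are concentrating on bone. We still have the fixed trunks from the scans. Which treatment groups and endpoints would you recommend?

The standard route is to exclude proprioceptors using lumbar ganglia and a leg muscle, then proceed to rescue, but those tissues barely sample the proprioceptors your cross endangers. Embryonic Trpv1 expression activates Cre in a molecularly distinct group that innervates back muscles and contacts the median motor column. Your curve could involve lost muscle feedback, and CGRP would not replace those neurons.

I would start with the stored trunks of both genotypes.

1. Recover the T6-T9 ganglia and count parvalbumin/Runx3 neurons per ganglion, analyzing L3-L4 separately. Fractional loss is subtype share times fraction killed. With back-type shares near 60% and 10% respectively, the same lesion appears about six times larger in the thorax.
2. Stain corresponding regions of erector spinae for VGLUT1 and neurofilament, with soleus for comparison. Count innervated spindles and tendon organs outright, as proportions conceal any that never developed.
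3. Section thoracic and lumbar cord for ChAT and VGLUT1. Quantify boutons on motor neuron cell bodies and proximal dendrites in the median column and, at lumbar levels, the limb-supplying lateral column. Selective damage should deplete the former and spare the latter.
4. For equivocal counts, identify parvalbumin cells by in situ hybridization for Tox (back), C1ql2 (abdominal), or Gabrg1 plus Efna5 (limb). Pilot these on adult controls, since they are markers from early development.
5. Set up a Trpv1-Cre reporter cross and determine what fraction of proprioceptors is labeled at each level. This estimates the expected loss, which adult TRPV1 staining cannot do.

If the trunk circuit is preserved, go ahead with both genotypes, each given CGRP or vehicle, and follow curvature and vertebral structure.

If it is depleted, you have two candidate explanations, and a postural effect of losing these cells is still unproven. Before buying pumps, add a group ablated in adulthood by a method requiring current Trpv1 expression, and verify its back proprioceptors too. A toxin receptor activated by your existing Cre would still target the embryonic lineage.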